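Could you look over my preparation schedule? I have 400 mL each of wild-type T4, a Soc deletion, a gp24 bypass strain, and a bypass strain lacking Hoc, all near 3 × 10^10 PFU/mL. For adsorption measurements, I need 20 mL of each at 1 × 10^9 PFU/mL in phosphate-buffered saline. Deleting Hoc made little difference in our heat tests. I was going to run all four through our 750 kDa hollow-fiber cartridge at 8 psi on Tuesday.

Take the bypass strain lacking Hoc off Tuesday's run. Heads missing both gp24 and Hoc can lose infectivity during hollow-fiber processing even below 10 psi, and heat tolerance does not predict it.

1. Exchange that strain by size exclusion. Equilibrate Sepharose 4B in your saline, run it by gravity and collect the void-volume peak. Split the load across runs if necessary.

2. Check whether you need concentration. Your target is 2 × 10^10 PFU in total, at a thirtieth of the starting titer, so a few milliliters of lysate may suffice despite dilution. If you fall short, grow a richer lysate, or try precipitation or gentle centrifugal concentration on an aliquot. Neither is known to be safe for this mutant.

3. Pilot any mutant intended for the cartridge beside wild type, reserving most of the lysate. Match the full run's pressure, flow and number of pump passes. Leave an unpumped aliquot in saline for the same time.

4. Titer the input, exchanged material, concentrate, permeate and unpumped aliquot in replicate on the same day.

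5. Calculate each stage's recovery as (output titer × output volume)/(input titer × input volume). An unchanged titer after tenfold concentration means you lost 90%.

6. Trace any loss. Plaques from the permeate indicate leakage, phage in a system rinse indicate holdup, and decline without pumping implicates buffer or temperature. Any remaining loss peculiar to the mutant suggests mechanical damage.

7. Scale up only when repeated pilots meet your needs. Keep both bypass strains cool and near neutral pH, and retiter before the adsorption measurements.

The evidence for this weakness is narrow, and another capsid substitution may contribute. No safe pressure or standard loss is established, and lower shear and added magnesium are untested, so rely on your own recoveries. The cartridge remains reasonable for wild type and any mutant that passes.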